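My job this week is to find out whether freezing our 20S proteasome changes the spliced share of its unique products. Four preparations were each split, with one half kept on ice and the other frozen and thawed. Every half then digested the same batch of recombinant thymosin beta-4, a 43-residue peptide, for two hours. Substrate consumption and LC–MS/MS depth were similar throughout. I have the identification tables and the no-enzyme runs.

Every tube received the same recombinant substrate, and that settles how I can treat these tables. Overall spliced shares become hard to compare when substrate lengths differ. Shorter substrates yield proportionally more products carrying an original end, and those are spliced much more often than internal ones. Here the length, sequence and ends are identical on both sides, so they cannot create a storage difference. Nor do I need to hunt for the deletion precursors left by chemical synthesis, since this peptide was expressed.

I can make the usual paired comparison. I will apply one set of identification thresholds, drop anything seen without enzyme and count each remaining sequence once. For each digest, I will divide the spliced count by the total count. Then I will subtract the unfrozen value from the frozen value within each preparation and give the mean difference with a confidence interval.

With only four pairs, a small change could go undetected. I will say so, and describe the outcome as the effect of freezing on product diversity for this substrate.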